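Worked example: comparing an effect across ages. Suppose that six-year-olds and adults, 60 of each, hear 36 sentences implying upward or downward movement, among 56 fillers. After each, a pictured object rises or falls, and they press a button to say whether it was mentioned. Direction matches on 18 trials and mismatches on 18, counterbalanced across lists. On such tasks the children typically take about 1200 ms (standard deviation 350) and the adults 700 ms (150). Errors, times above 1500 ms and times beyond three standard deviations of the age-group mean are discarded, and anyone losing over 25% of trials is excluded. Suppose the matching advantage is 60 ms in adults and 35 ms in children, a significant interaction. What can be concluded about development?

Trimming does little harm when it removes only a few stray trials, so first check where the limits fall. For adults, 1500 ms is more than five standard deviations above the mean and removes almost nothing. For children, it is only about 0.86 standard deviations above, and removes roughly a fifth of their responses.

Because mismatching trials are slower, more of them cross that limit, which pulls the children's two means together. Under a rough normal approximation, this truncation preserves about 60% of a true difference. A real advantage of 60 ms would therefore appear as about 35 ms, just as observed. Adding errors will also push many children past the 25% limit, leaving an unusually fast subset.

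The data should be reanalysed without the fixed ceiling, using age-appropriate outlier limits and log response times to allow for children's general slowness.

As it stands, the interaction does not show that the matching advantage grows with age, because the cutoff alone could produce it from identical effects in both groups.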